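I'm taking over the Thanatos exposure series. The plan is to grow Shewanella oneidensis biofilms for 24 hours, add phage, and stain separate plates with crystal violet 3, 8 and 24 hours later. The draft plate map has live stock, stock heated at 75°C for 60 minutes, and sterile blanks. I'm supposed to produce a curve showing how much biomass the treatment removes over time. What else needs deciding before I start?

Nothing on this map tells me what the biofilm would do without any stock. Heated Thanatos seems to increase biomass in younger biofilms, for unknown reasons. If that carries over, my curve would overstate removal and might miss an early rise. I expect a strong reduction after a full day of live phage, but I need its size right. Since labs don't all see the same thing with heated stock, I'll measure ours.

Each plate gets its own three groups, at 10 µL per well: about 10^6 PFU of live phage (P), heated stock at the same dilution (H), and plain medium (U). I'll verify that H makes no plaques. I can't borrow controls between time points, because the biofilms keep changing.

After subtracting blanks, I'll compute P/U and H/U at each time in three independent runs and plot both. Where H/U sits consistently around one, those two curves are enough. Where it doesn't, I'll tabulate P/H as well. The removal curve I hand in will be P/U.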